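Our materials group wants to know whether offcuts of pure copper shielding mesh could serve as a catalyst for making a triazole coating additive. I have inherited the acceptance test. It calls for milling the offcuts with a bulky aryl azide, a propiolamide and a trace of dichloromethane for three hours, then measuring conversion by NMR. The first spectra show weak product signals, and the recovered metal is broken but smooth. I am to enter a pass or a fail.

A quick fail would blame the offcuts for what may be a weakness of the test. With bulky partners, usable mesh can deliver a small fraction of its attainable yield when milled briefly without sodium ascorbate. Being metallic does not mean it has nothing to gain from a reductant.

I will first verify the azide's thermal and impact stability and exclude residual sodium azide, which forms explosives with copper or dichloromethane. Then I will rinse the offcuts with 1 M HCl, water and acetone, dry them, and cut 5 mm squares. Paired small jars will receive identical charges, with mesh at eight times the alkyne's mass, except that one also gets an equivalent of ascorbate. Both will run at 30 Hz, with conversion measured against an NMR standard after 3, 6 and 8 hours.

I will also look for etching, which suggests activation in a way that mere breakage does not. Support for this treatment is narrow, so my verdict will rest on how far our own ascorbate jar gets once conversion stops rising.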